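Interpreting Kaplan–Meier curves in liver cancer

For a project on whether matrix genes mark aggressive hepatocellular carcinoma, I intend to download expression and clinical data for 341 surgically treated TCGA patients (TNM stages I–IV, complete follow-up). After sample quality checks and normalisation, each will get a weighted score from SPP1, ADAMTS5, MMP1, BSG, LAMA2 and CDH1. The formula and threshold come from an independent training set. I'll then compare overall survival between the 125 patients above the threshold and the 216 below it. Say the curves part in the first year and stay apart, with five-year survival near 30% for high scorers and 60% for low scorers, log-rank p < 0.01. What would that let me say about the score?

The important detail is that the formula and threshold were fixed in an independent training set. These patients' outcomes played no part in defining the groups, so the log-rank p-value can be taken at face value and the comparison is a real validation. The effect is also substantial: five-year survival of 30% versus 60% corresponds to a hazard ratio of roughly 2.4, assuming proportional hazards.

The groups are unmatched and span stages I–IV, so you might wonder whether high scorers are simply older, have more advanced tumours or have worse liver function. Age alone would probably need an imbalance of decades to produce that hazard ratio, and liver function is restricted in range because these patients were fit for surgery. Stage could well differ, since genes such as SPP1 and MMP1 are associated with invasion. But a score that marks aggressive cancer should be higher in more advanced tumours, so that would fit your hypothesis. Whatever the imbalance, high scorers would still be the patients who die sooner. Matching is unnecessary for showing that a marker is prognostic, and adjustment answers the further question of whether it adds to what clinicians already know.

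You could therefore say that the predefined six-gene score is prognostic for overall survival in an independent cohort of surgically treated hepatocellular carcinoma, with high scorers having about half the five-year survival of low scorers. The early, sustained separation is consistent with the score marking more aggressive disease. Report the hazard ratio and survival estimates with confidence intervals, and show the numbers at risk.

To go on and claim that it improves on routine assessment, you would add the score to a Cox model containing stage, age and available liver function measures. Showing that the genes drive progression would take functional experiments. The prognostic conclusion stands without either step.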